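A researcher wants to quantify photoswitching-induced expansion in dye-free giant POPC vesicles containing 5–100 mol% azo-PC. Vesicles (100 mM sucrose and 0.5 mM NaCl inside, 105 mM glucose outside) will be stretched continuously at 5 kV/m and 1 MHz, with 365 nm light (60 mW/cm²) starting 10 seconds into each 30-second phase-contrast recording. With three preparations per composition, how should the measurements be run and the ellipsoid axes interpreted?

An AC field pulls the area stored in membrane undulations into a measurable elongation. Because the salt makes the interior more conductive than the exterior, these vesicles become prolate along the field. Ultraviolet light converts trans azo-PC to the bulkier cis form, and at constant volume the added area appears as further elongation.

Start with dark-adapted or blue-reset samples, and filter blue and ultraviolet wavelengths from the imaging light. Choose isolated, defect-free vesicles, perhaps ten per preparation. Use the steady shape before 10 seconds as the baseline and the illuminated plateau as the endpoint, keeping the field on throughout.

Fit each contour for the long semiaxis a and short semiaxis b. With e = √(1 − b²/a²), the area is A = 2πb²[1 + (a/be)arcsin(e)], where be is the product of b and e. The volume is V = 4πab²/3, which should remain constant. Exclude vesicles that bud, form tubes or leave focus.

Could the field itself create the apparent expansion? Its tension is far too low to stretch the bilayer appreciably, and most of the smoothing of undulations is already included in the baseline. Any additional smoothing should be small beside the expansion at substantial azo-PC fractions.

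Report (A under UV − baseline A)/baseline A as the photoinduced expansion, averaging within each preparation and then across the three. It should increase roughly in proportion to azo-PC content, with the smallest change at 5 mol%.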